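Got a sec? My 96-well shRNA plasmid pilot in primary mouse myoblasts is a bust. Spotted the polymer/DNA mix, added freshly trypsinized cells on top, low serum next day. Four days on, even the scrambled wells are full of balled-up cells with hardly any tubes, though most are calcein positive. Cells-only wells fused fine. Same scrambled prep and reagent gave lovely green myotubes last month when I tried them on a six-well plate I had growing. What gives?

My best bet is the reverse transfection. Last month's cells were already attached, whereas these met the polymer straight out of trypsin, when primary myoblasts are easily stressed. They can survive that yet fail to spread and fuse. Your controls argue against the cells, medium or scrambled prep.

For the next plate, in order of priority:

1. Seed first on collagen or Matrigel, and transfect the next day at about 70% confluence.
2. Check the dose, since a 96-well has about a thirtieth of a six-well's area. Try 25, 50 and 100 ng DNA at last month's reagent ratio, and change the medium after 4 to 6 hours.
3. Switch to low serum only once cells are spread and nearly confluent, allowing an extra day if needed. Also try a few wells transfected at about 95% confluence and switched 3 to 4 hours later, so the cells already have the contact they need to fuse. That schedule suits C2C12 but needs checking in primaries.

To separate the causes, run attached and reverse transfections side by side with scrambled plasmid at those doses, plus cells-only wells. Rounding only in the reverse wells implicates the format, while rounding that tracks dose in both means too much complex. You should have a good hint by the next morning.

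If the screen must be reverse format, spot less complex onto coated wells and seed more cells, though extra cells alone may not restore fusion. Failing that, use lentiviral shRNA. Fill the outer wells with PBS, since evaporation there skews fusion.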